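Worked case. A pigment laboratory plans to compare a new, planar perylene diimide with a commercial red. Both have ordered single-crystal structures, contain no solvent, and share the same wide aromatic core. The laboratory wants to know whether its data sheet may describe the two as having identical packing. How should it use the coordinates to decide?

Identity is a statement about every part, yet automated searches look for some part in common. Their success overstates the likeness whenever the differences fall among the pieces left over.

Two examples are known from elongated molecules. XPac can assemble a 3-D construct from every second molecule, and Mercury's default cluster of 15 can match a double layer without testing its stacking. Wide, flat pigments are plausible candidates for both, so the data sheet could equate crystals that merely share sheets.

The analyst should first run XPac on the core and look for molecules missing from the construct. Next comes a Mercury overlay of 20 to 30 molecules, preferably 30 for this shape, with molecular differences allowed and tolerances starting at 20% and 20°. The cluster must be seen to pass beyond a double layer. The description is justified only if neither test leaves any molecule unmatched.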